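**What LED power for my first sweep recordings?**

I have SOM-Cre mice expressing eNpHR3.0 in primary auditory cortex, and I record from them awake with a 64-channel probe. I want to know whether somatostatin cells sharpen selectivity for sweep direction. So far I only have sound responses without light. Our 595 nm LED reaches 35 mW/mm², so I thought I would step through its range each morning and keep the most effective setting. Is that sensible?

**Best answer**

Stop climbing as soon as the light works. Inhibition stabilizes awake cortex, and removing too much can abolish sound responses and leave activity irreversibly bursty. Your morning series could compromise every later trial, including interleaved controls, and hide a real tuning effect.

Save spontaneous activity and sweep responses before any illumination. Then give brief pulses in silence, starting dim, and keep the first intensity that clearly raises population firing. Aim for 100 × (on − off)/off of 25–100%. About 1–3 mW/mm² at the surface may suffice, but titrate each mouse, because brightness does not equal silencing strength.

Interleave trials using sweeps of 5–40 octaves/s, with light from 500 ms before the sound to 300 ms after it ends. Subtract each condition's own 200 ms presound baseline, zero any negative responses, and compare |U − D|/(U + D) for upward (U) and downward (D) responses.

The risk is unquantified, and labs differ in what they see with bright light. Check yours by comparing light-off rates, burstiness, and responses before calibration, afterward, and at the end.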